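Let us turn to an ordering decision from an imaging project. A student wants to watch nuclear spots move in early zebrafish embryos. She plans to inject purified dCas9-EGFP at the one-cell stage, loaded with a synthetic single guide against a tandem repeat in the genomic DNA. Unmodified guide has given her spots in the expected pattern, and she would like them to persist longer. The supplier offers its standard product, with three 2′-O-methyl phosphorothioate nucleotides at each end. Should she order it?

Yes, she should. You may remember that the choice of end deserves care when we image RNA with dCas13. One end of that guide is the direct repeat that the protein must recognize, and a dye placed there can eliminate labeling by dPspCas13b. For those guides, we confine the chemistry to the spacer end.

But look at her protein. It is dCas9, and it carries a Cas9 single guide. That guide starts with the spacer and finishes in a short tail beyond the scaffold hairpins. There is no terminal Cas13 repeat to disturb, and Cas9 is well known to tolerate this protection at both ends. Leaving one end bare would give up some resistance to exonucleases for no good reason.

So she orders the standard product, preassembles it with the protein and injects as before. She includes her unmodified guide to see whether the spots really last longer, and a non-targeting guide to recognize aggregates. If she needs to confirm the locus, she uses DNA FISH. Nothing here calls for a custom design.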